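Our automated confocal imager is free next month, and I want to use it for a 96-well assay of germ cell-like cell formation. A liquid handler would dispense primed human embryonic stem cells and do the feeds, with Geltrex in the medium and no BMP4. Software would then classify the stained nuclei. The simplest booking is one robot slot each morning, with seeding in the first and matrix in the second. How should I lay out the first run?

One slot a morning means that the matrix arrives a day after the cells. Cultures treated that way are mostly epiblast-like cysts or amniotic tissue on day 5, without germ cell-like cells, so I could build a perfectly good assay with nothing to detect. With Geltrex added 2 hours after seeding, the cells appear by day 3. What I need most is a second robot slot on seeding day.

I think timing is the likely reason, but I can't separate it from the overlay's overlap with ROCK inhibitor, and those two outcomes refer to different days. So I'll program the early schedule unchanged, put the next-day version on the same plates, and read both at matching ages.

First, I'll coat two plates with 1% Geltrex, one for each fixation day. Both get cells from the same reservoir, at 30,000 cells/cm² in mTeSR with 10 µM Y-27632.

Two hours later, the robot changes half the wells on each plate to medium with 4% (v/v) Geltrex. That medium must contain Y-27632 as well. I'll keep the matrix cold during preparation so that it doesn't gel.

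At 24 hours from seeding, every well gets 4% Geltrex medium with no Y-27632. The same feed repeats daily, which fits the morning bookings.

I'll fix one plate on day 3 and the other on day 5, then stain for TFAP2C, NANOG and SOX17 with a nuclear counterstain. The software should divide triple-positive nuclei by all nuclei. I won't let it score cyst shape as a substitute. I expect only a few percent in the early wells on day 3, so I need plenty of fields.

If the late wells draw level by day 5, waiting only slows induction. If everything is blank, I'll check the cells, the Geltrex lot and the antibodies. If the early wells are well ahead on both plates, the 2-hour slot goes into the permanent program.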